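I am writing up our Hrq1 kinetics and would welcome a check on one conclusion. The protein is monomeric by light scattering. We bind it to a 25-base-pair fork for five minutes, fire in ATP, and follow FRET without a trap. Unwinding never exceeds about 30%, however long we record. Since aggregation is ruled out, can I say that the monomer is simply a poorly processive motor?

Not yet, because even monomeric Hrq1 can unwind roughly twice as much fork when it encounters ATP before DNA. Give the protein five minutes with ATP and magnesium, then start with fork. Repeat your original order that day at the same temperature and final concentrations, and compare fitted plateaus and rates. Verify that an ATPase-dead variant shows no gain. The evidence is narrow and the cause unsettled, so rely on your own paired traces. Publish each amplitude with its mixing order, and assess processivity separately using preloaded enzyme and a protein trap.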